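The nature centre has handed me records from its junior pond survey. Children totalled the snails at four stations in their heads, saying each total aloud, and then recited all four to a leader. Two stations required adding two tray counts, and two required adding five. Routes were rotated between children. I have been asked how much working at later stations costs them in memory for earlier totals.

Five-tray totals are multi-step answers, so I expect poorer recall of them quite apart from their wait. Any total followed by both big stations comes from a small one. Grouping only by remaining work could therefore disguise forgetting, however well routes were rotated.

I will compare remaining workloads only among totals sharing route position and tray number. Then I will fit recall logistically on child, categorical position, own station size and big stations remaining, reporting the last two separately. The cost is untested in fieldwork, so these records must supply its size.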